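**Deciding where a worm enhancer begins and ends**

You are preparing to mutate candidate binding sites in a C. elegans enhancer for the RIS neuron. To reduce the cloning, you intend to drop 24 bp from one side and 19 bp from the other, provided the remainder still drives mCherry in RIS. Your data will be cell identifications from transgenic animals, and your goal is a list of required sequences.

A shortened enhancer can light up its target even when the full element depends on the missing DNA. The twk-16 core gives dim DVA labeling plus many extra neurons, whereas the full-length element goes dark with either flank substituted. How widely this applies is unsettled, so test your own boundaries.

**What to do:** Alongside the intact enhancer and the core, make three variants with unrelated sequence in place of the 24 bp, the 19 bp, and both. Preserve exact length and base composition, and use one vector throughout. Pick a minimum of three lines per construct without consulting mCherry. Score RIS and non-RIS labeling separately, accepting only differences larger than the scatter between lines.

**How to proceed:**

- When everything matches the intact enhancer, the core is usable in this reporter.
- When deletion and substitution impair the pattern similarly, restore the flanks.
- When they give different answers, you have detected a problem without identifying its cause. Make your binding-site mutations in the full-length enhancer, and include the flanks in the search.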